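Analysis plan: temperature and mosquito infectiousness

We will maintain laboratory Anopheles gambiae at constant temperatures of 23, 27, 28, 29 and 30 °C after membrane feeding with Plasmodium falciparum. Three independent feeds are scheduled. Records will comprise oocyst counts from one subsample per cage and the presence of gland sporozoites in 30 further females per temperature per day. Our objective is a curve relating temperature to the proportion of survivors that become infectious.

The primary outcome will be O × C, the product of oocyst prevalence and the probability that an oocyst-positive female ever becomes gland-positive. We will estimate C freely at every temperature. Although close to one in moderate conditions, it collapses beyond 28 °C, so oocyst prevalence alone could overstate our hottest outcome about sevenfold.

Gland dissections will continue until prevalence plateaus. Daily positives will be modelled as binomial with probability O × C × F(t), where F(t) is the proportion of successful infections that have completed development. Oocyst and gland data will be fitted jointly, initially one temperature at a time. Those fits will guide pooled curves, with separate logit-quadratic functions for O and C as candidates. Mortality will be analysed separately.

Each fitted C will be checked against plateau gland prevalence divided by oocyst prevalence. We will interpret a low, flat series as failed conversion and a low, climbing series as unfinished development.

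Existing evidence at 30 °C is thin, so we will examine agreement among feeds there. Conclusions will cover sporozoite presence in this pairing at constant temperatures.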